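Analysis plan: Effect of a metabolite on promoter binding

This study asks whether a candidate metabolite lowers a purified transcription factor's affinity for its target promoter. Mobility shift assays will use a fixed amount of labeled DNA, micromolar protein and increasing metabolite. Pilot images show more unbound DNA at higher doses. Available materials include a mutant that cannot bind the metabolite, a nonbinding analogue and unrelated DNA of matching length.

The primary endpoint will be affinity in cleared solution. Unbound DNA alone is insufficient because it also rises when a metabolite prevents nonspecific precipitation. Both mechanisms require metabolite binding, so the mutant cannot distinguish them.

1. We will titrate protein against both DNAs. Loss of both without discrete bands will suggest aggregation.

2. We will divide free (F), complex (C), well (W) and smear (S) signals by the DNA-only lane total, since normalizing within lanes conceals losses. Missing probe equals 1 − F − C − W − S. Gains in F at the expense of C will suggest release, whereas gains from well or missing material will suggest solubilization.

3. We will compare supernatant signal before and after centrifugation for both proteins, with and without DNA and metabolite.

4. We will run replicate thermophoresis titrations on centrifuged samples containing no ligand, saturating metabolite or analogue. If spinning removes much material, we will reduce protein or adjust salt and repeat.

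We will conclude that binding weakens only if Kd(metabolite)/Kd(no ligand) rises clearly beyond replicate uncertainty and the corresponding analogue ratio.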